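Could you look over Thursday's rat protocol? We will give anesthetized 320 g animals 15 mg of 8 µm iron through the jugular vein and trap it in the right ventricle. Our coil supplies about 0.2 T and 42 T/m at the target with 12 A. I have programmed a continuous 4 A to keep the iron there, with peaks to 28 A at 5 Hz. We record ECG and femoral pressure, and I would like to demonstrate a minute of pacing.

Remove the continuous 4 A, so that the field is completely off for most of each cycle. That background would retain the iron while costing you nearly all capture. Apparently the particles must loosen before each pulse can throw them against the wall, and a sevenfold peak-to-baseline ratio doesn't ensure this.

1. Collect at a steady 12 A throughout injection and for another 30–60 seconds.
2. Change to square pulses of 24 A for 40 ms, separated by 160 ms at 0 A. Keep the whole pause, as brief pauses also fail.
3. Before Thursday, confirm that the core has low coercivity and that measured current really reaches zero. Edges of about 20 ms are adequate.
4. Score synchronized femoral pressure beats, since the ECG will carry pulse artifacts.

Plan around several seconds to perhaps twenty seconds of capture. It then fades, probably through washout, which is the price of release. These settings rest on limited evidence and may not be optimal. If you want to test your original program, run it first, then switch to zero baseline with no further injection. Capture appearing then implicates the background current.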